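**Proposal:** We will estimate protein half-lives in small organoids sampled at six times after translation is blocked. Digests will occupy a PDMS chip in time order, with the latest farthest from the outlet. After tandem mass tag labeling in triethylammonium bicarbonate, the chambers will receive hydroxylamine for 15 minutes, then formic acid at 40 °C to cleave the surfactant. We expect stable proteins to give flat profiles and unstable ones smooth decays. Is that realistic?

**Review:** This experiment reads missing signal as biology, while asking a silicone device to host chemistry established in ordinary tubes. When the vessel changes, a previously uneventful step can start to cost sample, because the surface may no longer be inert and there is little room for gas to escape.

Here each time point has its own chamber and route out. An isolated blockage would put a dip in every profile. One that restricted the far end of the chip would selectively reduce the late samples, shortening apparent half-lives and making stable proteins seem to decay.

I would not count on the predicted curves with this quench. Inside PDMS, formic acid added after hydroxylamine can produce bubbles and discolor the channels. The hydroxylamine may be decomposing, but that hasn't been demonstrated. No safe concentration is established either, so simply using less is not a dependable fix.

Please substitute Tris, which avoids the problem while letting you keep both buffer and acid. Bring each labeled digest to 50 mM from a 200 mM stock at pH 8, and extend the quench to one hour with shaking. Match that volume with 10% formic acid and hold for 55 minutes at 40 °C for surfactant cleavage. Budget for a 2.7-fold increase in volume, and for a photographed blank run, in which the acidified chambers should look as clear as they did after labeling.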